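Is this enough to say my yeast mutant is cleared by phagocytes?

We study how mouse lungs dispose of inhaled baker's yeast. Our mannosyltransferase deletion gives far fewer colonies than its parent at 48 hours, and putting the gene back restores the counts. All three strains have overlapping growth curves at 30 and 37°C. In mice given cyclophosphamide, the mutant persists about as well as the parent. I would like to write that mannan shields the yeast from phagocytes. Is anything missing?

Best answer: You still need to exclude heat sensitivity. Healthy mice approach 38°C every night, and a wall mutant that is fine at 37°C can fail one degree higher. Cyclophosphamide can cool mice by about 1°C, which could rescue your mutant with no help from immunosuppression.

Grow all three strains at 30, 36, 37, 38 and 39°C, in broth and as dilution spots. Probe medium-filled central and edge wells, aiming for ±0.2°C. Divide mutant growth rate by parent growth rate in at least three independent runs. If the ratio falls, locate the drop in half-degree steps and confirm that complementation fixes it.

Next, record core temperatures day and night in drug and vehicle mice. A worse ratio at vehicle temperatures means your rescue may be confounded. In that case, warm treated mice to match controls. Losing the rescue points to temperature, while keeping it points to immunity or another drug effect.

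Evidence for rescue by cooling is limited, so let your measurements decide. If relative growth and viability hold steady across your animals' range, cooling is unlikely.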